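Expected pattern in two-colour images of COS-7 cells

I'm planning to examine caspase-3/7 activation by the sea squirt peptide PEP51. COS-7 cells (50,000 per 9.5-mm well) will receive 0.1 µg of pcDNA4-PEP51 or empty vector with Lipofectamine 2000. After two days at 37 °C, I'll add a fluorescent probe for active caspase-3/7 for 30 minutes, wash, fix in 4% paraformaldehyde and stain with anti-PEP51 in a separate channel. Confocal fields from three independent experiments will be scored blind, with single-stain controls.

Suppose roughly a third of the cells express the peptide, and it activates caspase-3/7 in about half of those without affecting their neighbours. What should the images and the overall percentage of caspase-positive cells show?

Let's draw 300 cells on the board. About 100 express PEP51, and about 50 of those activate caspase-3/7. That gives us 50 double-positive cells, 50 with peptide alone and 200 with neither, before adding any background death.

Now we should ask whether transfection itself could produce the caspase signal. Lipid and DNA do stress cells, and the cells taking up most DNA may suffer most. But to obscure this effect, that stress would have to activate caspases in something approaching a sixth of the culture. With a modest 0.1 µg of DNA in robust COS-7 cells, a few percent is a more plausible rough estimate. The empty-vector wells get the same treatment, so we measure that background directly.

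We should also consider that apoptotic cells round up and can be lost during washing. If we lost half of our 50 double-positive cells, we would count 25 among 275, or about 9%. That would shrink the effect without erasing the pattern. Caspase activation generally precedes detachment, so gentle handling should retain many of them, and a look at the wells before and after washing will tell us whether losses are substantial.

So we expect a mosaic, with about a third of cells stained for PEP51 and roughly half of those also caspase-positive, some looking shrunken or rounded. The two signals should share cells, though not necessarily the same subcellular location. Peptide-negative neighbours should remain near background, and empty-vector wells should show no specific peptide staining and only occasional caspase-positive cells. Overall, we expect about 17% caspase-positive cells, or roughly 20% with a few percent background. We should report that alongside the approximately 50% rate among expressing cells, since the overall figure is diluted by cells that never made the peptide.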